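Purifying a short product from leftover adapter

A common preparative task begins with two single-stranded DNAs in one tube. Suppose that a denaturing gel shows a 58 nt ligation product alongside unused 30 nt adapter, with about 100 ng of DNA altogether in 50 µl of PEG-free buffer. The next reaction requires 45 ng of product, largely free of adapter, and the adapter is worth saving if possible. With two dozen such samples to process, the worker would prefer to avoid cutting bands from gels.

Bind the product to SPRI beads at 44% isopropanol and 7.5% PEG, then capture the adapter from the supernatant at 54.5% isopropanol. Simply adding plenty of alcohol is unreliable because binding depends steeply on length. Half recovery requires about 39% isopropanol at 58 nt, 48% at 37 nt and 53% at 30 nt.

First, choose a concentration between the thresholds of the two strands. At 44%, expect roughly nine-tenths of the product to bind, with only about a twentieth of the adapter. Lower concentrations favor purity over yield, but at 35% nearly all the product also stays in solution.

Second, calculate the total volume as V = X/(0.625 − Q/100), where X is the sample volume and Q is the isopropanol percentage. Add 0.375V of bead suspension (20% PEG, 2.5 M NaCl) and QV/100 of pure isopropanol. Here that means 101 µl of beads and 119 µl of isopropanol. Measure accurately, since three percentage points can change recovery twofold or more. Mix, allow binding, and collect the beads on a magnet. Save the supernatant, then wash the beads with ethanol and elute.

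Third, recalculate for 54.5% using the original 50 µl. The total becomes 625 µl, so the supernatant needs another 133 µl of beads and 222 µl of isopropanol. Collect, wash and elute as before. Expect a little over half of the adapter, contaminated by product missed earlier.

Fourth, divide each required amount by that strand's fractional recovery. Obtaining 45 ng of product takes about 45/0.9 = 50 ng of product in the input, plus a margin.

Finally, test each strand alone at 41%, 44% and 47%, comparing input and eluate by fluorometry, and examine the separated mixture by electrophoresis. These estimates rest on one bead formulation, and mixtures can bind differently. Recalibrate for RNA, duplexes, modified oligos or buffers containing PEG. Strands near 20 nt are recovered poorly, and lengths much less than 20 nt apart will not separate cleanly.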